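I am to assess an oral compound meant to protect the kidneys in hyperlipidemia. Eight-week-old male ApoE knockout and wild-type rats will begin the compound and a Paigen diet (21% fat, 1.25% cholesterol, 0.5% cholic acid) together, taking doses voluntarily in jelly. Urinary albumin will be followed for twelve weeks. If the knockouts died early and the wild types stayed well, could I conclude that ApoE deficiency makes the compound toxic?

Gavage injury would be most people's first thought, but these rats eat their doses. However, two exposures begin together, and the supposedly harmless one is something that the mutants are poor at eliminating. Such a burden can become deadly by itself while normal controls show nothing. With dietary lipid backing up in the knockouts, I might condemn a useful compound for deaths caused by the food.

This diet alone can kill every ApoE knockout rat in under two weeks, with little warning, whereas wild types cope for months. Pulmonary edema from lipid overload is the probable explanation. Results elsewhere are mixed, so I must check our line before interpreting any deaths.

I'll use chow, or first pilot a milder feed in a few undosed knockouts for at least four weeks, checking breathing twice daily. Any casualty gets a prompt necropsy with Oil Red O on frozen lung, and edema or emboli will exclude that feed. The main study will include knockouts given plain jelly.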